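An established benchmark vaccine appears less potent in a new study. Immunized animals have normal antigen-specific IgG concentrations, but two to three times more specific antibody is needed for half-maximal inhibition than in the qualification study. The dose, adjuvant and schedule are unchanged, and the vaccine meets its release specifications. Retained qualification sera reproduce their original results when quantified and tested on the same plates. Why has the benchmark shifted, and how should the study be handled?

The new animals most likely made antibody of lower functional quality, meaning lower avidity or a smaller share directed at inhibitory epitopes. The retained sera largely clear both assays, so treat the shift as real. I would consider these causes in order:

- The cohorts may simply differ. Potency per microgram of specific IgG can vary this much between cohorts given an identical vaccine, although why and how often is uncertain. Check supplier, substrain, age, sex, health and facility, and whether a few individuals drive the result. Matching records do not rule it out.
- The antigen may have changed through lot variation, aging or handling. Release tests can miss partial unfolding or aggregation, which preserves immunogenicity while losing inhibitory epitopes. Compare it with retained material by size exclusion and conformational antibody or receptor binding, and replace it if altered.
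- The bleed may have been earlier, or the samples processed differently. Compare matched time points and preparations.

Start by testing individual old and new sera for avidity and binding to native versus denatured antigen. A shift toward denatured antigen implicates the vaccine, while lower avidity alone suggests maturation or the animals. If unresolved, immunize one cohort with both lots, crossing in animal source if it changed. Equal potency from both lots points to a cohort effect.

Keep the study, compare candidates only with the concurrent benchmark, and report the shift without rescaling to historical values. Immunize a fresh benchmark group in future studies too, because retained sera reveal assay drift but cannot correct a cohort shift, which could create or hide a difference between vaccines. A degraded benchmark lot flatters candidates, so confirm any superiority claim against a verified lot. If a prespecified benchmark acceptance limit failed, document the deviation and repeat the decisive comparison.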